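How does a big effect come to look small? I've been reading about adults seeking rewards after a demonstration. When it's hidden, a minority copy even its failed choices, and nobody knows why. The group average misrepresents this as everyone forgetting slightly.

Fly brains offer another example. A few small upper regions are markedly larger in males, but they cross traditional anatomical boundaries, so measurements of standard compartments miss them. Both times, the chosen unit lumps what differs with what doesn't.

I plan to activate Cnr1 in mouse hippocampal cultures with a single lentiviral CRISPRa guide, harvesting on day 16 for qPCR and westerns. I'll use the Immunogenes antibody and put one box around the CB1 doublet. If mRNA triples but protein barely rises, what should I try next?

My box is another such unit, with bands in place of people or brain regions. It could hide a selective increase and send me off redesigning a good guide.

With this antibody, the faint 45 kDa band can gain two- to fivefold while the dominant 33 kDa band remains level, despite both vanishing in knockouts. That doesn't hold in every lab, so I'll have to check.

Before changing the virus, I'll rerun the lysates as a dilution series and measure each band within its linear range. I'll name the 45 kDa band as primary now, and report both normalized fold changes. If it rises, I'll seek confirmation in fresh cultures and with the Cayman antibody.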